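Until enough time has passed, slow and never look the same. Any deadline taken from quick cases will therefore write off some that would have succeeded.

Consider morpholinos, synthetic molecules that alter how RNA is spliced. In flat cell cultures their effect peaks within days, but in mature lab-grown retina it can climb for weeks, possibly because they enter slowly and persist. Measure on the familiar schedule and a useful molecule gets discarded.

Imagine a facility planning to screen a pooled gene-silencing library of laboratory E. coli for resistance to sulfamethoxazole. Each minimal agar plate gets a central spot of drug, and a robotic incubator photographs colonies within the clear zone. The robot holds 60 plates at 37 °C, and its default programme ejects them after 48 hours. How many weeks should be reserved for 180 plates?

Three two-day runs fit into one week, but that sum lets a default decide what counts as failure. The quickly growing lawn corresponds to the flat culture, and cells labouring inside the zone to the retina. If they surface after ejection, the facility will get a tidy report that silencing protects against nothing.

With deletion libraries, sulfonamide-resistant colonies can take about a week, although two days is adequate for other antibiotic classes. Silenced strains may keep a different pace, so provisionally reserve three weeks, one per load, with some slack. Make the first load a time course that includes plates of the control strain alone, and photograph daily for at least seven days. Set the remaining runs by when the library's extra colonies stop accumulating, and don't let the software label a two-day blank as negative.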